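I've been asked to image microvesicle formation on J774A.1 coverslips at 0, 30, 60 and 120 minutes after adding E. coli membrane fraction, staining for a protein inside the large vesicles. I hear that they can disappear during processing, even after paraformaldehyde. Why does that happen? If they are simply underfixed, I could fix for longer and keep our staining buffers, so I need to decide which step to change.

The cause isn't settled. Lipids may be poorly fixed, or a membrane may already separate vesicle from cell, but neither explanation has been demonstrated. I therefore can't count on longer fixation.

I do know that 0.01% SDS with 0.004% Triton X-100 detaches these vesicles, whereas 0.0015% SDS with 0.0006% Triton lets them stain and leaves many in place. So I'll change the buffers, using the weaker mixture in PBS for 8 minutes at room temperature and no detergent afterward. Plenty will still be lost, so I'll wash every time point equally gently and plot the counts as lower bounds.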